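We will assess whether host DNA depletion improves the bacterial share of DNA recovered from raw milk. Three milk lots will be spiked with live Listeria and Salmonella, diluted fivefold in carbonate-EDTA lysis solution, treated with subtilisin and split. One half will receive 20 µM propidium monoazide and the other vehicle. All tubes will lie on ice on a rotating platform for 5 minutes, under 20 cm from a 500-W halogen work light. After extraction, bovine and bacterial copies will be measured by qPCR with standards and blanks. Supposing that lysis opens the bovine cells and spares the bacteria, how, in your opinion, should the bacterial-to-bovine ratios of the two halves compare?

Let's start with whether the dye could run out. Milk with roughly 200,000 somatic cells per mL, at 6 pg each, holds about 1 µg/mL of bovine DNA. After fivefold dilution we have roughly 0.4 µM base pairs against 20 µM PMA, a fiftyfold excess. We also have 6–7 mg/mL of digested protein, which could bind some dye. But we need only a few lesions per amplicon, so even losing nine-tenths of the dye would leave enough. Meanwhile, EDTA disperses the casein micelles and subtilisin helps strip histones from the DNA.

Next we compare two clocks, since there is no dark incubation and the light could consume PMA before it binds. Intercalation into exposed DNA at this concentration should take seconds or less once mixed, while photolysis takes roughly tens of seconds to minutes. Binding wins, because the cells are already open.

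Could the work light activate too little dye? A halogen lamp gives only a small share of its output in the blue, but 500 W within 20 cm for five minutes is an ordinary PMA exposure. We still have roughly 0.8% fat, but it mostly scatters light, and rotation brings liquid to the lit surface of a small tube. Lamp efficiency may change the depth of depletion, but activation would have to fail almost completely to erase it. Ice limits heating, and both halves get the same exposure.

We should therefore see a clearly higher bacterial-to-bovine ratio in the PMA half. Bovine copies should fall, plausibly tenfold or more as a rough estimate, while intact Listeria and Salmonella exclude the dye and stay near their vehicle values. The vehicle half retains its bovine signal because lysis alone does not destroy DNA. The gain is in the bacterial share of amplifiable DNA, with no increase in absolute bacterial copies.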